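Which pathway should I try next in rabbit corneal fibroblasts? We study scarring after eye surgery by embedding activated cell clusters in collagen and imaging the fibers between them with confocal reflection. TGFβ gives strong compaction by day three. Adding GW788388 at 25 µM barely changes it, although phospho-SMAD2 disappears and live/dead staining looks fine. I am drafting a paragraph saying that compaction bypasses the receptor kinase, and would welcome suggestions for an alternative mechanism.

A reflection image records the accumulated pulling of the cells, whatever prompted it. If a drug removes the TGFβ stimulus but supplies another, the gel can look unchanged even though SMAD is off and the cells are healthy.

Your dose makes that plausible. In human dermal fibroblasts, GW788388 and LY2109761 suppress remodeling at low micromolar concentrations but lose that effect above about 10 µM. At 20 µM, LY2109761 can activate ERK and induce remodeling unaided. Hold the paragraph until you have done the following, especially the first two steps.

1. Test 0.25, 0.74, 2.2, 6.7 and 20 µM, plus your current dose. If cells are scarce, use about 2 and 5 µM as the lower doses. Add drug 90 minutes before TGFβ, and keep DMSO equal and at or below 0.2%.

2. Run the inhibitor without TGFβ too, particularly at 25 µM. Compaction above vehicle shows stimulation by the compound.

3. Include vehicle (C) and TGFβ alone (T) to confirm a clear assay window. At 72 hours, average reflection through a fixed, cell-free volume between equally spaced clusters.

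4. For each signal with TGFβ plus drug (D), compute inhibition as (T − D)/(T − C). Inspect every dose, since a sigmoid fit conceals a rebound.

5. Measure SMAD activity, cell death and the ratio of phospho-ERK to total ERK. Adopt the lowest dose that stops SMAD signaling and reduces compaction without raising the other two.

6. If compaction returns at high doses, try a nontoxic dose of the MEK inhibitor PD0325901. MEK blockade can also stop TGFβ-driven remodeling, so only the titration and drug-only gels identify the stimulus.

The evidence is limited to one culture system, and the ERK explanation has been examined only for LY2109761. Your own curve will show whether rabbit corneal cells rebound and where. If a lower dose prevents compaction, you have no need to propose a bypass.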